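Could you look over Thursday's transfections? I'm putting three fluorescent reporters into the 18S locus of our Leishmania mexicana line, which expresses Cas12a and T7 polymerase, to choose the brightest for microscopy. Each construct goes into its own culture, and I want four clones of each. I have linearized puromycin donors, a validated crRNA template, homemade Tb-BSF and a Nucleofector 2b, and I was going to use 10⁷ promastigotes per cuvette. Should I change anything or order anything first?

A hasty verdict that homemade buffer is too inefficient would have you buying reagent and growing large cultures for no benefit.

Buffer becomes limiting when a pooled library needs millions of independent transfectants. In that situation, you would combine Cas12a cutting with the Lonza Basic Parasite Nucleofector kit and 10⁸ cells per cuvette, because Tb-BSF is roughly 20-fold less efficient. You need four clones from each of three separate constructs. At around one transfectant per 2,000 cells, your usual load should give several thousand per cuvette, leaving ample room for a bad day.

Go ahead as planned. Mix each donor with the crRNA template, heat-sterilize the DNA, and pulse it with your cells in Tb-BSF using your routine volume and program X-001. Include a control without DNA. After six hours of recovery, add puromycin at 40 µg/mL while maintaining selection for the Cas12a construct. Clone by limiting dilution, confirm integration by junction PCR, and compare four clones of each reporter under identical microscope settings.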